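Dear colleague,

When two routes deliver one outcome, breaking either can seem harmless. A fragment of the protein Alix grips its partner Gag at two sites. A mutation can destroy one grip while the proteins still come down together in a binding test, because the other holds.

Likewise, cells lacking the sorting factor AP-1 can empty their Golgi, a protein dispatch compartment, at normal speed, because cargo escapes through apparently unsorted tubules. Neither measurement records which route did the work. Now to your plan.

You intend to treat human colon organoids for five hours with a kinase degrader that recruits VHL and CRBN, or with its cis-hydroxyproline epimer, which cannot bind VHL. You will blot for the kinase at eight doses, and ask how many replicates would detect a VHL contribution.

Your blot also pools two routes, with CRBN as the surviving grip. Unlike those cases, though, you are swapping the drug as well. An epimer can match or beat its parent despite substantial VHL activity, probably by reaching higher levels inside cells. In organoids this is only a suspicion, but replication would merely make such an underestimate more precise.

Base your replicate calculation on a pilot of the unchanged parent in matched wild-type and VHL-knockout organoids. Also measure both compounds' CRBN engagement by tracer displacement in live and lysed cells. Equal lysed IC50s with a lower live IC50 for the epimer would suggest extra exposure.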